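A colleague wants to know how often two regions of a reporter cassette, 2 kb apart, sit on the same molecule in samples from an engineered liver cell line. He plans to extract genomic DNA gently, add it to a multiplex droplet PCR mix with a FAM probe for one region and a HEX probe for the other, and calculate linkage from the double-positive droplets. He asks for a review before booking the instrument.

Reading shared droplets as shared molecules needs special care when the starting material is RNA. Making cDNA in a tube can separate regions, and one-step reactions can fail to report some, so whole transcripts appear shortened. The extent differs among laboratories, which is why those assays need checking against RNA of known integrity.

His template is genomic DNA. It enters the droplets directly, with no reverse transcription and no one-step mix, so that concern doesn't apply. The normal procedure is appropriate.

1. Extract gently, use wide-bore tips and avoid vortexing, since shearing physically separates the regions.
2. If digestion is needed to lower viscosity, pick an enzyme that cuts neither within nor between the amplicons.
3. Assemble the multiplex mix with both assays according to the supplier's directions. Load lightly enough that most droplets contain no target, which keeps accidental pairing small.
4. Include replicate wells, a no-template blank and DNA from the parental line. Also run an aliquot cut between the regions, which should show essentially no linkage after correction.
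5. Make droplets, cycle and read them, using the controls to place the thresholds.
6. Calculate F = −ln(FAM-negative fraction), H = −ln(HEX-negative fraction) and T = −ln(double-negative fraction). The number of linked copies per droplet is F + H − T. This removes the double positives expected from two unrelated molecules landing together.
7. Divide that value by the average of F and H to obtain the linked fraction, and report it with the spread between replicates.

The result describes how often the regions are joined in the extracted DNA, which is what he asked. He has no use for an RNA standard or a special priming scheme, and should book the instrument and proceed as planned.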